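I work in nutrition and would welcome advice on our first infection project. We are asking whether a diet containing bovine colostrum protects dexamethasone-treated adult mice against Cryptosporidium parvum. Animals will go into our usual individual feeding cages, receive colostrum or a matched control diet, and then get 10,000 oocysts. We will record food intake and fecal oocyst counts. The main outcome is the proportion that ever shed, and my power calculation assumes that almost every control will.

Your assumption suits mice living in fours. In individual cages, only a little over half may shed, and at far lower levels, so many controls would look protected without eating any colostrum.

Use cages of four, drawn from one shipment, and randomly assign a diet to each cage. Record food intake per cage and body weight per mouse. Ear-mark the animals and collect pellets from each on repeated days, either directly or during a ten-minute stay in a clean beaker.

Plan on 90–95% of controls shedding. Inflate your calculated sample size by 1 + 3ρ, where ρ is the correlation among cagemates, and try a range of values. Include cage in the analysis, and keep nonshedders when comparing counts.

If individual intake is essential, recalculate with 55–60% of controls shedding, and see whether power survives at 40% and with much lower counts. These figures rest on sparse evidence, so try the control diet in your chosen cages first and use the shedding you observe.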